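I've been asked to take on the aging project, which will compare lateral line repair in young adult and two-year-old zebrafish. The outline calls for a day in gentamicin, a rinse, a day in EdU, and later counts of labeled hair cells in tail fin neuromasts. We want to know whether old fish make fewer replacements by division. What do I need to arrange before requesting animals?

EdU marks only cells that copy their DNA while it is available, along with their descendants. My counts will therefore describe the window I pick. In larvae, starting it after a day of gentamicin can leave the regenerative increase undetected even though hair cells come back. I don't know that this carries over to adults, but it is reason enough to check before blaming a flat count on age.

At each age I need treated and untreated wild types, labeled for 24 hours either during the drug or from the rinse. Every group gets a 48-hour chase. I also need total hair cell counts at the rinse and after recovery, so I can see regrowth separately.

If treated fish gain labeled hair cells in only one window, I'll use that. If both windows contribute, I'll span both, keeping the schedule identical across ages. If neither does, I'll verify that cells died, that they returned and that EdU detection worked.

Should animals be limited, my first attempt will be EdU in the gentamicin bath, reported as hair cells from precursors labeled during exposure. For now, I'll write the request to cover both windows.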